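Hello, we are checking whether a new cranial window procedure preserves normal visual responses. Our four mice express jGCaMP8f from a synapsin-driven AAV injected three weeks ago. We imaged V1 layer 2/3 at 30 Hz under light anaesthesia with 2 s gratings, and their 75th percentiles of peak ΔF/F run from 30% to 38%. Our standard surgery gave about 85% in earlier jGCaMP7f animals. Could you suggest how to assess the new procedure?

First multiply your old benchmark by about 0.4, the jGCaMP8f-to-jGCaMP7f ratio for these conditions. That predicts roughly 34%, so your amplitudes do not suggest surgical damage. The factor would be about 0.85 for jGCaMP8m and 1.9 for jGCaMP8s.

All three outperform jGCaMP7f on single spikes, but 30 Hz imaging misses fast peaks, and jGCaMP8f probably builds up less during sustained firing.

The factor is only loosely established, so next image jGCaMP8f mice given your standard surgery. Keep the stimulus, frame rate and analysis identical, and judge the new procedure against their per-animal scores.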